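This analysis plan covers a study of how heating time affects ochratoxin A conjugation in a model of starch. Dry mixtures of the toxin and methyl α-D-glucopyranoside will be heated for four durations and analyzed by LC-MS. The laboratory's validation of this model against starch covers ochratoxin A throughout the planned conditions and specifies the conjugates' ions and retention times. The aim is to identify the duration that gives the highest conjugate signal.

The natural first choice is to dissolve the heated mixtures and measure the known glucoside conjugates directly, and this study will do so. That approach falls short with citrinin, for which dry heating with methyl glucoside increases toxin loss but produces no more than traces of identifiable conjugates. Here the analyte is ochratoxin A, and the model is already validated for it under the intended conditions, so the existing method applies unchanged.

Replicate vials for each duration will be cooled, dissolved in equal volumes and injected in random order with the method's routine blanks. Conjugates will be identified by the specified ions and retention times. The primary outcome will be each conjugate's peak area, compared across durations for the same starting amount of toxin. Remaining free ochratoxin A will be tabulated as a separate outcome.

The report will plot the mean and standard deviation against heating time and name the duration that gives the highest mean signal for each conjugate.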